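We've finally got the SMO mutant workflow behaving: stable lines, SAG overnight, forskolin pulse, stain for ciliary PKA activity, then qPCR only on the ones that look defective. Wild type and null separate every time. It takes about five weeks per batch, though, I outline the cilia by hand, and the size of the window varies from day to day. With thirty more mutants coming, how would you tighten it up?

I'd automate the outlining first, then run the mutants as pools in two or three overlapping batches with tightly timed fixation and qPCR on all of them.

- Segment cilia in CellProfiler using ARL13B or total reporter, never the phospho channel. Subtract local background, calculate each cilium's ratio and validate against your hand outlines.
- Skip cloning if you currently do it. Selected lentiviral pools in one null reporter parent usually take about two weeks. Measure ciliary SMO too, to catch expression and trafficking defects.
- Standardise confluence and serum starvation in 96-well imaging plates. Titrate forskolin once for an intermediate response with a stable window, use single-use aliquots and fix directly by multichannel, since wash delays allow dephosphorylation.
- Put wild type and null, with and without SAG, on every plate and reload saved imaging settings. Scale suppression from null (0%) to wild type (100%), and set a minimum acceptable window beforehand.
- Aim for 100 cilia per condition on three separate days, treating days as replicates.

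Run Gli1 qPCR on every mutant, because alleles such as W622A/R632A/R633A can suppress the reporter without inducing Gli1, and your current filter would pass them as normal. Freeze lysates from a sister plate without forskolin. If you mainly want to know which mutants signal, screen by qPCR first and image only the interesting ones.

Pilot the changes on wild type, null and two characterised mutants before committing all thirty. I'd use that triple mutant and A635S, which should also fail to induce Gli1 but suppress less well than wild type. Evidence on these patterns is mixed, so confirm both in your cells before relying on them as controls.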